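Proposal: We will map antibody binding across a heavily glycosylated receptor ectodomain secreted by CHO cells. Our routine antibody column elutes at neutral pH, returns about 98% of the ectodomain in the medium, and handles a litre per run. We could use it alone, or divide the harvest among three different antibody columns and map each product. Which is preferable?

Review: A collection step precedes a claim about the whole population, so I considered what it loses. Trimming a retina's sparse edge, for example, inflates the cell density of the remainder. Antibody columns can mislead too: apex capture leaves one HIV-1 Env trimer looking native but binding less antibody at the distant CD4 site, probably through selection of glycan variants.

That requires a substantial population to be left out. Your column returns virtually everything, so its product has essentially the composition of the harvest. Three columns would triple the work for little information. Use the routine column alone, and proceed with the mapping.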